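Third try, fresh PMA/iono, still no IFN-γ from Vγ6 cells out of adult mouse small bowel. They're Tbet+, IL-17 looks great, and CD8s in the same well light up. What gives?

My bet is that they need IL-23 priming. Gut Vγ6 cells can express T-bet yet make little IFN-γ with PMA/ionomycin alone, and your CD8s and IL-17 already show that the stimulation and staining work. IL-12 tends to reveal fewer IL-17/IFN-γ double producers, perhaps because these cells keep their type 3 identity.

Give IL-23 (40 ng/mL) for three hours without transport inhibitor, then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. Split one prep into monensin alone, your usual stimulation, IL-23 with monensin, and the full sequence.

- If IL-23 works, the stimulus was the issue. Describe the result as inducible capacity, and repeat on sorted cells if you need to show a direct effect.
- If it doesn't, check that your IL-23 is active. Then try IL-12 plus IL-18, at 10 ng/mL each, overnight, with brefeldin for only the last four hours, with or without PMA/ionomycin. IL-7 at 10 ng/mL helps survival, and splenic NK cells make a good positive control. For longer inflammatory priming, try IL-1β plus IL-23, at 10 ng/mL each, for two to three days, then restimulate.
- If all fail, sort them and measure Ifng mRNA with and without stimulation. Message without protein suggests post-transcriptional restraint, while neither suggests they aren't making it in your colony at steady state.

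For a biological positive control, mesenteric node Vγ6 cells after oral Listeria infection are known to coproduce both cytokines. They're called Vγ4 in the Garman nomenclature.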